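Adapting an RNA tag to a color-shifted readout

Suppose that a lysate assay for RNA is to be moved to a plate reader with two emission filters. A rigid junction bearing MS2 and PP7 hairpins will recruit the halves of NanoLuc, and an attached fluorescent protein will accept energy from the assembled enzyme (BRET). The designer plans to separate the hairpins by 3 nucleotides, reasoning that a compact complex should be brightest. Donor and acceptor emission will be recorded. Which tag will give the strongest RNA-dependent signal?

A change of reporter calls for a spacer screen. Although the 3-nucleotide M-3-P tag is the choice for plain split NanoLuc, BRET reporters carrying a fluorescent protein prefer 5 nucleotides. Distance is a poor guide even for the plain enzyme. On one rigid MS2/PP7 scaffold in lysate, its signal is strong at 3 nucleotides, absent at 11 and partly restored at 21. The full pattern should not be assumed for a different reporter.

Prepare tags with spacers of 3, 5, 7, 11 and 21 nucleotides, keeping MS2 ahead of PP7. If the junction is also new, prepare both orders. Titrate the RNA first, because an excess depresses signal. Working below that excess, compare matched amounts in lysate containing the BRET reporter, alongside no-RNA, binding-defective and flexible-tag controls.

If every sample fails, check the reporter and RNA amounts. If only the flexible tag works, adopt it or redesign the junction. Otherwise, retain the planned spacer only if it approaches the brightest and clearly exceeds the negative controls. Failing that, adopt the brightest.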